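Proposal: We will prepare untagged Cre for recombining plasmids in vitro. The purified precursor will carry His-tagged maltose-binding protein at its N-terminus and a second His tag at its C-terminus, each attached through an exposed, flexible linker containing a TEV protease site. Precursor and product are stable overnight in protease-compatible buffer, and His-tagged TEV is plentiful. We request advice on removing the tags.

Review: The product requires a cut on each side, and such schemes yield poorly when each cut is inefficient, because the fractions multiply. That is one suggested reason why Cre flanked by photocleavable PhoCl and ERT2 anchors can photoconvert in cells yet fail to recombine.

The penalty depends on cleavage stopping well short of completion. Here the sites are exposed, and the protein can sit overnight with ample protease, which are the standard conditions for near-complete digestion. Even squared, 98% remains about 96%.

The routine single digest is therefore appropriate, and the construct needs no redesign. Add about one part TEV to 20 parts precursor by mass, incubate overnight at 4 °C, pass the mixture over nickel resin, and collect untagged Cre in the flow-through.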